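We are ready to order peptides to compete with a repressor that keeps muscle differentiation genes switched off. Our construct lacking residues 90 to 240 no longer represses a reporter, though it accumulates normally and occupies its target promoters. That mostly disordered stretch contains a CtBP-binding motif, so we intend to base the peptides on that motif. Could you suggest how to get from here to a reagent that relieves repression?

Hold the order until you know which segment represses. Losing 151 residues can inactivate an adjacent element while leaving promoter binding intact, so your peptides might copy an irrelevant motif.

1. Make back-to-back deletions of about 20 residues through 90 to 240 and into both sides. Subdivide any that lose repression.
2. Shorten the same isoform progressively from each end, keeping the fragments tagged and targeted to the promoter. Include fragments without 90 to 240.
3. Score each as (mutant − empty vector)/(wild type − empty vector), using same-day controls and replicates. If only a neighboring segment is required, and it represses without your original interval, move your design there.
4. Refill each inactivating gap with equally long scrambled or unrelated sequence. Assess repression and differentiation separately. A segment that tolerates replacement probably acts as a spacer for that activity and is a poor peptide template.
5. If the map still points to CtBP, disrupt several different contacts and confirm lost binding in your cells. Continued repression would argue against it.

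Base the peptides on a required segment whose sequence matters and which lies inside the smallest active fragment.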